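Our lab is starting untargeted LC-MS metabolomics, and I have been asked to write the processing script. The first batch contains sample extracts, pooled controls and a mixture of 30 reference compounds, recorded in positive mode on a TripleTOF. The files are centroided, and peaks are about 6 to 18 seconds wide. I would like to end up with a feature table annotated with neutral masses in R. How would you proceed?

The choice that matters most is centWave's prefilter in XCMS. Its default drops traces without three scans of intensity 100 or more. On centroided TripleTOF files, that can eliminate most adducts and fragments while most protonated ions survive. Picking seems successful, yet CAMERA lacks the second ion it needs for a mass. Lowering `snthresh` cannot help, because it acts later.

1. From raw spectra, list co-eluting adducts and fragments of your references, including weak and early ones.
2. Start with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Allow for slower runs and perhaps two to three times as many features.
3. Vary the prefilter and `snthresh`, choosing the strictest values that retain your list.
4. Run `groupFWHM`, then annotate with and without `groupCorr`. Lower its cutoff if true pairs split.
5. Count correct masses, tracing each failure to an undetected ion, a separate group or a missing adduct rule.

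This advice rests on little data and does not address false discoveries, so include the default in your comparison.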